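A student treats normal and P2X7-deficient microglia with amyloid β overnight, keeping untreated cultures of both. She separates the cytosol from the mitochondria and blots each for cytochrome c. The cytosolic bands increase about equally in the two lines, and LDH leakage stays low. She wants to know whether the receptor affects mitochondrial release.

1. Most people would compare the cytosolic bands first. Why might that fail?

   Microglia appear to export cytochrome c through P2X7-dependent loading of microvesicles, which can erase or invert a real difference.

2. What should she compare?

   She should compare percentage mitochondrial losses, 100 × (1 − treated/untreated), using each line's own control and signals normalized to a stable mitochondrial marker.

3. Does low LDH justify discarding the medium?

   No, intact cells also shed vesicles. Evidence for export is thin, so she should clear cells, pellet vesicles at 10,000 × g, and blot them for cytochrome c.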